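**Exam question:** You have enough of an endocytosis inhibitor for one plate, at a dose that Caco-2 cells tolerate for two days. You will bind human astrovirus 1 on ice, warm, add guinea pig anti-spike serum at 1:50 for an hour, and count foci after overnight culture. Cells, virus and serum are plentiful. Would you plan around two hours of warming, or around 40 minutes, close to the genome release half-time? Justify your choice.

**Model answer:** Toxicity might argue against the longer incubation, but the dose is tolerated for longer than the whole experiment.

The shorter option carries a time from one assay into another with a different endpoint. Events have a fixed order, but their measured half-times need not follow it, because each measurement includes the effects of its own stopping method.

Here the borrowed time comes from photoinactivation, while the experiment ends with antibody. If resistance to antibody lags, 40 minutes will leave few control foci, and the only plate of inhibitor may be spent on an unreadable comparison.

For this virus it does lag. Half-escape from polyclonal serum takes around 120 minutes, compared with 43 for genome release, possibly because antibody disrupts entry that has already started. This is no universal rule: more than half of bound infectious metapneumovirus can escape antiserum within ten minutes on bronchial cells.

I would plan around two hours, and refine that before using any inhibitor. With vehicle alone and a fixed serum treatment, I would sample at 0, 30, 60, 120, 180 and 240 minutes, requiring almost complete neutralization at zero and points on both sides of half-escape. The inhibitor plate would use the interpolated half-time, with separate no-serum wells for drug and vehicle. If calibration were impossible, two hours would remain the best estimate.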